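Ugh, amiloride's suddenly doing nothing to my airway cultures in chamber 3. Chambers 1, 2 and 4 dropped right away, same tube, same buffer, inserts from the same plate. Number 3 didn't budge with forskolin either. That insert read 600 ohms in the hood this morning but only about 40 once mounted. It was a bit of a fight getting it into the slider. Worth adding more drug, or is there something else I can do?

Skip the extra drug. Falling from 600 to 40 ohms after a difficult mount almost certainly means a damaged cell layer or a leak around the insert, either of which can mask both responses.

1. Take the insert out and check for a pinched O-ring, cracked rim or membrane peeling from its support.
2. Rinse it, give it 15 to 20 minutes in warm medium and remeasure with the hood meter. Check the edges under the microscope too.
3. If it reads near 600, the seal was the likely problem. Remount with a good O-ring, and confirm that resistance is comparable to the other chambers before dosing. Forskolin can itself lower resistance, so allow for that.
4. If it stays near a blank insert's value or looks torn, swap in a spare. It won't heal during today's run.
5. If a healthy spare also reads low, try a slider from a working chamber, clear any bubbles at the electrodes, and redo the offset and fluid resistance compensation with a blank.

Exclude this trace, and use a fresh insert for data if you can, since this one has already seen forskolin. Test the slider's fit with a wetted blank first, as it should seat without force.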